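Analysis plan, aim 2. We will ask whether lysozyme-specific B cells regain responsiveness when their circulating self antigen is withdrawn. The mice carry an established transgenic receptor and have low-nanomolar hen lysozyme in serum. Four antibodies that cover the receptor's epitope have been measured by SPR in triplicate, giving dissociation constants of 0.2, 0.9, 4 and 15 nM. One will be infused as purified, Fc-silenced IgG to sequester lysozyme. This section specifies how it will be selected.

A hasty selection would treat the lowest mean KD as decisive without examining its uncertainty. We will therefore inspect fit residuals, compare replicate log KD values with confidence intervals, and advance the tightest reliable binder. A dosing pilot will confirm that free lysozyme falls.

Had the candidates been intended as membrane receptors, their soluble affinities could have put them in the wrong order, requiring titration and dissociation measurements on B cells. Our candidate acts as infused IgG, the form already characterized, so selection will proceed from the SPR data.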